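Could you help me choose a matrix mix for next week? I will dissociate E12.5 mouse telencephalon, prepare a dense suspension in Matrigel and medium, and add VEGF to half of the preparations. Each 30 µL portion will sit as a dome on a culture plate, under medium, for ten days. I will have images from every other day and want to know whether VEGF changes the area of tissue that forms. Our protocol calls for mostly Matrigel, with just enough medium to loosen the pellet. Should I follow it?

Yes, follow it. The time to cut back on Matrigel is when dense suspensions of these cells go into small, fresh cavities in adult mouse cortex. There, 1 part Matrigel to 4 parts medium gives more uniform grafts than 1:2 or 1:3, which often leave spaces against the host, although findings vary by lab and anyone grafting should check locally. Your cells will be in domes on a plate. They have no cavity wall to meet, and the gel must hold its own shape through ten days of feeding.

1. Look up your lot's protein concentration, and make sure the final mix meets the supplier's guidance for domes. Count the pellet as part of the dilution.
2. Resuspend on ice with chilled tips, avoiding bubbles.
3. Pipette the domes onto a warmed plate and let them set at 37 °C.
4. Run warm medium gently down the side of each well.

Use the same lot and final concentration with and without VEGF, and go ahead with your Matrigel-rich recipe.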